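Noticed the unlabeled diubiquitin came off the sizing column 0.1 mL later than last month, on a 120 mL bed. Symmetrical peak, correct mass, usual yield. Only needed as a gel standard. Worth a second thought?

No, it's fine to use. A 0.1 mL shift is less than 0.1% of the bed volume, well within normal variation between runs. With a symmetrical peak, the correct mass and the usual yield, I can aliquot it, freeze it and get on with the gels. I'll just avoid boiling it in sample buffer, since ubiquitin chains can smear when heated.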